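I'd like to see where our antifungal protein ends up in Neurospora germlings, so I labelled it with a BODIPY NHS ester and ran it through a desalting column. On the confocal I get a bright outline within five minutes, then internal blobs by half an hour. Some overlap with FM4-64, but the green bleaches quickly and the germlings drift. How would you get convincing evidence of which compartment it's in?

I'd image immobilised, living germlings with an independent compartment marker and a viability dye. My first guess for the blobs is vacuoles or late endosomes, but FM4-64 can't settle that alone, because it labels the plasma membrane, endosomes and vacuolar membranes in succession.

First make sure the green is protein, since free BODIPY can survive desalting and stain membranes and lipid droplets. Run the conjugate on SDS-PAGE, scan for fluorescence at the dye front, and dialyse if needed. Include quenched dye put through the same column as a control. Aim for about one dye per protein or less, and confirm that the MIC is unchanged, because labelling lysines removes positive charge.

To stop the drift, germinate conidia directly in a glass-bottomed chamber for three to five hours and add protein gently. Alternatively, invert an agar block of germlings onto a drop of protein on a coverslip. Focus in transmitted light, use minimal laser power, and image fresh fields at 5, 15, 30 and 60 minutes. If bleaching persists, relabel with Alexa Fluor 488 and recheck activity.

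Use about 10 µM CMAC for the vacuolar lumen and 2 to 5 µM FM4-64, added early enough to reach the vacuolar membrane. Green that coincides with CMAC inside an FM4-64 ring is good evidence for vacuoles. If it doesn't match, try strains with red-tagged Rab5 or Rab7 homologues for endosomes, or Nile red for lipid droplets. For the outline, plasmolyse briefly with about 1 M sorbitol to see whether it stays with the wall or retracts with the membrane.

Work at a sublethal dose and run propidium iodide in parallel wells, since permeabilised cells take up protein indiscriminately. Scan sequentially with single-label controls, then report line profiles and Manders coefficients for about 30 germlings across three experiments. If the compartment holds up with a second fluorophore, or by immunostaining unlabelled protein, you have a convincing case.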